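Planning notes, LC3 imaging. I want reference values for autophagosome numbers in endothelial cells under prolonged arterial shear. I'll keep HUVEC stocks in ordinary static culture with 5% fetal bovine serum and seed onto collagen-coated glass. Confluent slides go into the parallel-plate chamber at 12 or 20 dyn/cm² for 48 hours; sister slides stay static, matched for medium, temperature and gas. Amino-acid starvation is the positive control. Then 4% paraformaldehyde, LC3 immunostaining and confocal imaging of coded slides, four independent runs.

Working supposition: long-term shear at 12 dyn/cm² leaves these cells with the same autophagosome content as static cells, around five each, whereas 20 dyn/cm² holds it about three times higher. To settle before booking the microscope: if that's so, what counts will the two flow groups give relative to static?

The cells come from static culture, so the onset of flow could provoke a brief burst of autophagy. Would any of it still be visible at fixation? Autophagosomes are generally cleared within tens of minutes to a few hours, and HUVECs largely align and adapt to flow within about a day. By 48 hours, vesicles from an early burst will have turned over many times. A start-up response would matter for a slide fixed after an hour or two, but these counts will reflect sustained shear.

Sister slides share medium, temperature and gas, so they provide the right baseline. Starvation should give a clear rise, confirming that an unchanged count at 12 dyn/cm² is not a staining failure. I'll average per run and treat the four runs as replicates.

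On the working supposition, I expect about five puncta per cell at 12 dyn/cm², the same as static, and about fifteen per cell at 20 dyn/cm², roughly three times static. I can book the microscope with the design unchanged.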